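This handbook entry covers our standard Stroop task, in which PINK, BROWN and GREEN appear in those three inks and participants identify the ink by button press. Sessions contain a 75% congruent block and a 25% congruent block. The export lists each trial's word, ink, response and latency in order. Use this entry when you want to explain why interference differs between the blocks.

1. Before filtering, find each word's latest appearance within participant and block. Words retrieve their last response across several trials, which previous-trial covariates miss.
2. Code +0.5 if that response is required now, and −0.5 otherwise. Matches speed responding and favour congruent trials in mostly congruent blocks.
3. Fit the multilevel congruency-by-block latency model with and without this code, on identical trials. Labs' findings conflict, so check the shrinkage yourself.
4. If the interaction disappears, report that retrieval suffices, since neither sustained control nor accumulated learning is needed. A remainder could reflect either.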